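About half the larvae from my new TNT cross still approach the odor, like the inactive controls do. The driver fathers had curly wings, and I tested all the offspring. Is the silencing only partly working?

More likely, half your larvae never got the driver. Curly fathers are almost certainly driver over CyO, so half their offspring inherit the balancer and don't express TNT. You can't see Curly in larvae, so the silencing could be complete in the rest.

To check, collect approachers and non-approachers separately and raise them to adults. The approachers should be mostly curly, with a few straight-winged flies that wandered over by chance.

For the next cross, use straight-winged homozygous fathers if the stock produces them. Otherwise, rebalance over a GFP-marked CyO and test only larvae lacking that marker, sorting the inactive controls the same way. If confirmed driver carriers still approach the odor, try Kir2.1 and check whether the driver covers all the neurons that detect it.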